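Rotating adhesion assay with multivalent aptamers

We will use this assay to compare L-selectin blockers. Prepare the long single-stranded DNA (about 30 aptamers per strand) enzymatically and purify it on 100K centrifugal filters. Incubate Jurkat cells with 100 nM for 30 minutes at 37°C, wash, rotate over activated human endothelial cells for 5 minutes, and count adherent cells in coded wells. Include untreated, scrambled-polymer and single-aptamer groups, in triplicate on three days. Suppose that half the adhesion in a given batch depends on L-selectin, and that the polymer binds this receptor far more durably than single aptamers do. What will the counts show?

The first quantity to check is the supply of blocker. A 100 nM solution contains about 6 × 10¹³ strands per mL. Assuming roughly a million Jurkat cells per mL, each with tens of thousands of L-selectin molecules, there are around 5 × 10¹⁰ receptors per mL. Strands are in roughly thousandfold excess, and still in tens-fold excess if the concentration refers to aptamer units. Depletion is therefore negligible. At a typical association rate of roughly 10⁵ to 10⁶ per molar per second, binding takes seconds to minutes, comfortably within the incubation.

The next comparison is between dissociation and assay time. Washing removes free blocker, so inhibition must survive the wash and five minutes of rotation, perhaps 10 to 15 minutes altogether. A single aptamer with a residence time of seconds to a few minutes will largely be lost. The polymer, held at several points and stipulated to be far more durable, should mostly remain. This favours the polymer, but it reflects a real difference in persistence after washout.

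Finally, a long polyanion could hinder adhesion nonspecifically, or link cells into clumps. Scrambled polymer tests for general DNA effects, and a large strand excess favours coating individual cells over bridging them. Neither effect is likely to rival the loss of half the adhesion.

With untreated counts set at 100%, the scrambled polymer should give about 100%, and the multivalent aptamer should give about 50%, or somewhat more if blockade is incomplete. Single aptamers should give counts near the untreated value or only modestly lower, depending on how much survives washing. The remaining half represents adhesion through other routes, such as integrins, so a plateau near 50% means essentially complete L-selectin blockade.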